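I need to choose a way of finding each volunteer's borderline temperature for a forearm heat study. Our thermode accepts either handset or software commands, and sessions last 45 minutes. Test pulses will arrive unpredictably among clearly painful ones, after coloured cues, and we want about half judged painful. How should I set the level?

The handset would be quickest, but it would find the level under personal control for use without it. Mastery and foreknowledge probably soften pain, while surrounding painful trials may sharpen it. A handset temperature could therefore prove too hot at test, costing us our ambiguous stimulus.

With electrical stimulation, self-set levels can make most test trials painful despite a subthreshold target and a shortened train. Recalibrating doesn't remove this, and ratings can rise with the settings. For heat it's only a suspicion, and I can't translate pulses into degrees.

I'll calibrate with software-timed pulses and a neutral colour cue, without assuming that this solves it. Then I'll pilot the actual mixed sequence, lowering the temperature and repeating if well over half the tests hurt. I'll also record temperature and ratings by block, to catch them climbing together.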